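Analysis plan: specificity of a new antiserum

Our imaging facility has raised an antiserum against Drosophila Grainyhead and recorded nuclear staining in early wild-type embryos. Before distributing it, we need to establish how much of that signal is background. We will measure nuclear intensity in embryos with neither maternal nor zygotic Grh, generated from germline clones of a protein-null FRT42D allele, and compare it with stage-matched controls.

We will mark clones with GFP, since the customary 2R ovoD chromosome is lethal over grh, probably by disrupting it. Larvae carrying hsFLP and FRT42D grh/FRT42D ubi-GFP will be heat-shocked, and adult virgins crossed to GFP-free grh heterozygotes. Embryos lacking fluorescence derive from mutant germlines and will be picked by hand before fixation.

Half will inherit functional paternal grh. Absent ftz-lacZ stripes cannot exclude them, because this balancer reporter may fail without maternal Grh. Before calling residual signal background, we will require a marker that labels the expected half.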